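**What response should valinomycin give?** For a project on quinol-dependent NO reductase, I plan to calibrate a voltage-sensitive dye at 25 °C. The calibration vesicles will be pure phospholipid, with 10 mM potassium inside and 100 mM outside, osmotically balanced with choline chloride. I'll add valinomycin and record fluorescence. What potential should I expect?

**Best answer:** You're assigning an entire response to one compound's advertised action, which goes wrong if it also acts on something else that contributes to the signal. In your field, that can be the reductase itself. Valinomycin can inhibit it and disguise the benefit of uncoupling, so respiratory control is measured at matched low NO with just a protonophore, first cleared on solubilised enzyme.

That interference requires an enzyme whose turnover affects the reading, and these vesicles contain no protein. Their voltage comes from the potassium gradient that you impose. Valinomycin lets potassium move inward, so the Nernst equation predicts about 59 mV, positive inside, for your tenfold ratio. Add it as planned and assign that value to the fluorescence plateau.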